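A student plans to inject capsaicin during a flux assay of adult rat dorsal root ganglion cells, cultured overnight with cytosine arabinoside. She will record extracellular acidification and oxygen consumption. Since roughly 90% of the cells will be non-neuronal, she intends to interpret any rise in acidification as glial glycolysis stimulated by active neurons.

**1. Do the cell numbers support her interpretation?**

No. When most neurons are removed from such cultures, the remaining cells give little acidification and consume little oxygen. My own view is that the neurons' much greater size accounts for this.

**2. What should she add to the plate?**

She should rinse some sister wells repeatedly with medium soon after plating, dislodging most neurons. The next day, she should assay rinsed and mixed wells together, giving capsaicin or vehicle to both kinds, then count cells with NeuN and DAPI. For each readout and condition, the approximate non-neuronal share is (rinsed rate ÷ mixed rate) × (non-neuronal cells in a mixed well ÷ non-neuronal cells in a rinsed well).

**3. Suppose that share is far too small to explain the rise. What should she conclude?**

The response depends on neurons. Glia might do more beside active neurons than they do alone, but their abundance is no evidence of that. She should keep the mixed culture, drop the glial claim, and report neuron-dependent acidification.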